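Two antibodies against the same protein can place it in different compartments by immunofluorescence. In HeLa cells stressed with arsenite, the mTOR antibody Cell Signaling 7C10 stains late endosomes and lysosomes, which cluster beside the nucleus in most cells, while another mTOR antibody stains stress granules outside those clusters. The usual approach of co-staining one trusted antibody with markers for each compartment can therefore miss a whole pool. With 7C10 alone, you could conclude that mTOR stays out of granules, when a different antibody would suggest the opposite. Knockdown validation does not protect you, because it tests the signal you see and cannot reveal a pool that the antibody misses.

1. Choose antibodies by the compartment they are known to stain. One antibody per pool is a workable approach: use 7C10 with the lysosomal marker LAMP1, and an antibody reported to stain granule mTOR with the granule marker TIAR. Santa Cruz sc-1549-R is a likely choice for the granules.

2. Stress and fix all samples alike. Both patterns are visible in HeLa cells serum-starved overnight, treated with 500 µM sodium arsenite for one hour, fixed in 4% paraformaldehyde and permeabilized with 0.2% Triton X-100.

3. Before calling mTOR absent from a compartment, compare the two antibodies on identically stressed sister coverslips, each co-stained for LAMP1 and TIAR. Keep the two mTOR antibodies on separate coverslips, since both are rabbit and ordinary secondaries cannot tell them apart. If only one stains a compartment, your conclusion depends on the antibody.

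4. Report each location together with the antibody that showed it. A possible reason for the difference is that different parts of mTOR are accessible in each compartment. Cross-reaction with another granule protein is not excluded, although mTOR's binding partner Raptor also enters granules, which favors a real pool. An mTOR knockdown is a sensible control if your conclusion rests on the granule signal.

This behavior is known for one antibody pair in arsenite-treated HeLa cells, and it isn't established for other antibodies, cells, stresses or fixatives. In cells that form no granules, there is no granule pool to miss. If you only need to follow lysosomal mTOR, 7C10 alone is fine, provided you restrict your conclusions to that pool. If you are asking where mTOR goes under stress, plan on an antibody for each pool, and do not treat one antibody's lack of staining as proof that the protein is absent.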